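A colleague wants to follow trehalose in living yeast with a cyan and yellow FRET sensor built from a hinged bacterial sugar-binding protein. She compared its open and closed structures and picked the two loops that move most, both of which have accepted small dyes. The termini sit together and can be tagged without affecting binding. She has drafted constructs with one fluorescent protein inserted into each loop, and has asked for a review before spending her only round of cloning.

I would spend that round on terminal fusions. A site that accepts a dye may not accept a protein of about 27 kDa, and two such insertions can disturb folding or closure.

The termini are also more promising than they look. In E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. Tightly tethered fluorophores can therefore change FRET by turning, with little change in separation r. Circular permutation attaches each one at a different angle, giving many chances to catch that rotation.

She should proceed as follows.

1. Build donor–linker–intact binding protein–linker–acceptor, with exchangeable fluorophore cassettes.
2. Cross every native and circularly permuted donor with every acceptor variant. Five of each gives 25 constructs. This step matters most, and she should not preselect, because good pairings are hard to predict.
3. Excite the donor and record full emission spectra in cleared lysates, with and without trehalose.
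4. Keep clones whose two peaks reproducibly move in opposite directions, whether FRET rises or falls. Reject intensity changes without that signature, however large.
5. Vary each linker of the best clones independently over three, five and seven residues. Rigid polyproline linkers can wait.
6. Confirm a reversible change in donor lifetime, using E = 1 − τ(sensor)/τ(donor alone). The shift may be only a few tenths of a nanosecond.
7. Titrate purified sensor with trehalose, competitors such as maltose and glucose, and mixtures, because fusion can alter selectivity.
8. Recalibrate in yeast cytosol, where affinity and ratio range may differ.

The evidence favouring this layout is narrow, and both explanations are likely rather than proven. Her own spectra will show whether it suits this protein. If the library fails, she should try insertions in exposed loops away from the pocket.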